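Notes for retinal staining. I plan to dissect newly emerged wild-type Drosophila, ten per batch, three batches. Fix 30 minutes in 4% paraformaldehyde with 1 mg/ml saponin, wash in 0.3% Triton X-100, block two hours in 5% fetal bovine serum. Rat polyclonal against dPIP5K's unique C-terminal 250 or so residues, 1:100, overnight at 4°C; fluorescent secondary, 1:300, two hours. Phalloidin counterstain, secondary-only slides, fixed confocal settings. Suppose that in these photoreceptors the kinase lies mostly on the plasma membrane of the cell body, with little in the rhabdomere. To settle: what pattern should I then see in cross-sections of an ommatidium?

Let's start with what makes the signal. We see secondary antibody wherever rat antibody has bound, plus the tissue's own fluorescence. Phalloidin separately marks F-actin, which is concentrated in the rhabdomeres, so we have a landmark independent of the kinase.

Could the primary bind something else? Related lipid kinases share the catalytic domain, but our antigen is the unique C-terminus, so substantial cross-reaction is unlikely. The microvilli pack in a great deal of membrane and could collect some antibody nonspecifically. To reverse the pattern, that binding would have to rival the specific signal after serum blocking and detergent washes, and a faint haze is more likely. Secondary-only slides cannot test this, although they will reveal secondary sticking and autofluorescence from the wild-type eye pigment. If the kinase were absent, we would expect only that background, without crisp cell outlines. Mutant tissue would be the direct check.

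Could we lose or hide the real signal? The kinase associates with the membrane surface, and saponin is present during fixation, but it is a mild permeabiliser and the protein is being crosslinked at the same time. Triton comes only afterwards. Dense microvilli could restrict antibody entry, but we are supposing there is little kinase there to miss, and the cell body membrane is readily accessible.

So we should see about seven bright phalloidin spots per section, with R1 to R6 forming a trapezoid around R7, or R8 at deeper levels. The dPIP5K signal should trace thin outlines around the cell bodies extending outward from those spots, like petals around the centre of a flower. Adjacent membranes will often merge into single lines. The cytoplasm should be dimmer and the rhabdomeres largely dark in the antibody channel, with little overlap with phalloidin beyond blur at their bases.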